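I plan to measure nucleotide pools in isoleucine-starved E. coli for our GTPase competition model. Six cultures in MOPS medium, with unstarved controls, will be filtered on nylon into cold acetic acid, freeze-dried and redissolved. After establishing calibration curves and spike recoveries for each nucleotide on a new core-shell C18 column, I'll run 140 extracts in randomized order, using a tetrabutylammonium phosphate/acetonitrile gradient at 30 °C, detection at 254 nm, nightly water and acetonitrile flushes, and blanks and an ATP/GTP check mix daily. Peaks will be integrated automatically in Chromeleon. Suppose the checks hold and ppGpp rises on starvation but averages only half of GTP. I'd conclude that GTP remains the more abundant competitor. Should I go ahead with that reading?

A twofold difference supports this reading only if ppGpp and GTP are both measured accurately throughout the run.

Acid extraction and freeze-drying could degrade ppGpp, and nylon could retain nucleotides, but individual spike recoveries address those losses if the spikes passed through those steps. Filtering directly into cold acid limits turnover during harvest. Both compounds share the guanine chromophore and have their own calibration curves, so detection at 254 nm should not favor either.

The column, however, was validated when new. Prolonged exposure to phosphate and tetrabutylammonium can wear silica, while extracts and steel components can deposit metals that bind phosphorylated compounds. The nightly flushes also strip the ion-pairing reagent and phosphate that condition these surfaces. With pyrophosphate groups at both the 3′ and 5′ positions, ppGpp can be more sensitive to such changes than ATP or GTP. Its late peak could broaden or tail until automatic integration assigns part of it to the baseline.

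The daily mix contains no ppGpp, so it could pass while this happens. Blanks would reveal carryover but not missing signal. Randomization spreads the loss across treatments, preserving the apparent rise on starvation while lowering the average ratio of ppGpp to GTP. If roughly half the ppGpp signal were lost, equal pools would give exactly the proposed result. Phosphate in the eluent may suppress adsorption well enough, but the planned checks cannot establish that.

I would hold the conclusion until one precaution is in place: add ppGpp to the daily check mix at a sample-like concentration, following its area and peak shape through the final injection and rerunning affected extracts if its response falls. Selective loss is a plausible risk rather than a certainty. If the response stays stable and the ratio remains near one half, I would be fairly confident that GTP is the more abundant nucleotide under these conditions.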